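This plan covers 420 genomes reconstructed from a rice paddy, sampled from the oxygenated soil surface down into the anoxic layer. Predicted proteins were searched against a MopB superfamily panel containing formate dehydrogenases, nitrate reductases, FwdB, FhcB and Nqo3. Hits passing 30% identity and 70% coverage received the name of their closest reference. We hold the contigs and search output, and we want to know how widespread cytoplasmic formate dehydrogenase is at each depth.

No prevalence will be reported until every formate dehydrogenase hit has been checked for its metal ligand. Nqo3/NuoG of complex I has the same fold and N-terminal iron-sulfur domains, and losing one ligand hardly changes a similarity score. A substantial share of our hits could therefore be NuoG, although it was in the panel. That share is not well established, so we will measure it here.

1. We will repeat the search on the contigs and translate each complete matching gene. Gene callers often stop at selenocysteine codons, so we will preserve that position through translation and alignment.
2. All candidates, including the highest scorers, will be aligned with characterized enzymes and cofactor-less relatives. The structure of Escherichia coli formate dehydrogenase H will identify the metal-ligand column and separate it from the iron-sulfur cysteines.
3. A candidate will be retained if that column holds cysteine or selenocysteine. It will be excluded if it aligns well but has neither. Fragments and uncertain alignments will remain unresolved.
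4. We will compare the calls with a tree and with gene context. Adjacent complex I genes point to NuoG, while formate dehydrogenase partners support the enzyme. If many genomes have complex I but no apparent NuoG, we will suspect misassignment and broaden the references.
5. For each depth, prevalence will be the number of genomes with at least one retained sequence divided by the number surveyed. We will give it with and without unresolved candidates, report the fraction of hits excluded, and rank the families again.

FwdB hits will receive the same check because they can include FhcB. We will not extend the rule to all MopB families, since some use serine, aspartate or no protein ligand.

Interim counts will be labeled formate dehydrogenase-like or Nqo3-like homologs and treated as upper bounds on detected carriers. Even retained genes will not establish substrate, activity or reaction direction.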